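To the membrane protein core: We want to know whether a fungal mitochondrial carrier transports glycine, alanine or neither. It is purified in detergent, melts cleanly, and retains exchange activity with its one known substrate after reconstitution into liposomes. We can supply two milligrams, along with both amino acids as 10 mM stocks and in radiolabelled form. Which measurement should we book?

Reply: These compounds can mislead when stability is used as a proxy for recognition. At 10 mM, either can raise a carrier's melting temperature by about 0.5–1°C regardless of its substrate, so thermal hits need comparison with unrelated carriers.

That problem arises only if the conclusion rests on a melting shift. Your protein works in liposomes, so we can measure transport itself, and stabilization alone cannot carry label across a membrane.

Book a standard exchange assay. We will load proteoliposomes with the known substrate, add each labelled amino acid outside, and follow uptake over time, with the usual protein-free liposomes and positive control. Carrier-dependent uptake would answer your question directly.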